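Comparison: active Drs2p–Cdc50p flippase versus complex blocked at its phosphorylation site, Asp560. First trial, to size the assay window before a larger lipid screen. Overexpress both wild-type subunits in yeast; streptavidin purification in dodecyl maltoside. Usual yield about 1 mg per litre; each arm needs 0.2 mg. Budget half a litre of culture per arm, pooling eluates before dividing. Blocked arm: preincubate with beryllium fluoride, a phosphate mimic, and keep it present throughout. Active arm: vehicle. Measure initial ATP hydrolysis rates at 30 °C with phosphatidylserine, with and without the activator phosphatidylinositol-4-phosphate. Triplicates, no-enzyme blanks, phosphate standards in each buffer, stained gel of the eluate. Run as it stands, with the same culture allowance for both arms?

The first thing I'd wonder is whether the blocked arm needs more culture. It might if you were making an Asp560 mutant, which could express or assemble differently. But you're blocking wild-type protein after purification, and both arms come from one pool. A litre should give about 1 mg against the 0.4 mg you need, so even half your usual yield would do.

Then there's what else beryllium fluoride does in the tube. It could affect phosphate detection, but standards in each buffer would reveal and correct that, while the blanks cover spontaneous ATP breakdown and phosphate brought in with the lipids. Fluoride can also tie up some magnesium, though only in the arm you want inactive. And the block is reversible, but you keep the inhibitor present, so dilution into the assay shouldn't release it.

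It isn't specific for Drs2p, which deserves more thought. A contaminating yeast ATPase could be inhibited too, and would then count towards your window. Streptavidin also captures yeast's own biotinylated carboxylases, although these should turn over little ATP without their other substrates. The gel will show gross contamination, but could miss a trace of something very active. What helps is that you measure with and without phosphatidylinositol-4-phosphate. A contaminant should contribute about equally to both, so activity that appears with the activator and vanishes with beryllium fluoride is reasonably assigned to Drs2p. That's enough specificity for sizing a window.

What about the dodecyl maltoside? Besides keeping the complex soluble, it dilutes the lipids into micelles and can displace ones that support activity. Full-length Drs2p is also autoinhibited, so the rate could be modest even with the activator. But both arms share the same protein and detergent, and how much signal survives under those conditions is exactly what this trial is meant to find out. Could the activator itself release phosphate through a stray phosphatase? Lipid phosphatases have no particular affinity for streptavidin, so that would take substantial chance carry-over through the washes, which is too remote to justify another arm in a pilot.

None of this makes one arm need more material or undermines the comparison. Run it as it stands, with half a litre per arm, pooled and then divided.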